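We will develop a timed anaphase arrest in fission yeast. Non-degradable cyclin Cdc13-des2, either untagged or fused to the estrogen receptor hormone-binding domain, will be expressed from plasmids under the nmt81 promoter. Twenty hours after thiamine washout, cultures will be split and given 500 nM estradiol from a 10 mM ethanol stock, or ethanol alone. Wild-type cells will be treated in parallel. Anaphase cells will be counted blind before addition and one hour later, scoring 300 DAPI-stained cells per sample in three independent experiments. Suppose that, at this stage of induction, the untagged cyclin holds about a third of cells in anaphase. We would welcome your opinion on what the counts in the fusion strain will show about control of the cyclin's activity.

I start with what the count responds to: the number of cells with separated chromosomes, which depends on how fast they enter anaphase and how long they stay. Normal cells that have finished mitosis but not divided also have two nuclei, so I would exclude septated cells, using phase contrast or Calcofluor. With consistent scoring, the wild type defines that background, which should sit well below a third.

Could estradiol simply increase the amount of cyclin? Plasmid copy number cannot shift appreciably across a population in a fraction of one cycle, and nmt81 has no reason to respond to the hormone. Any effect of the tag on expression is shared by both halves of the split culture, while the untagged strain would expose a general estradiol effect. Ligand could alter the fusion's stability, but it would have to raise an already accumulated, non-degradable pool substantially within the hour. Release from Hsp90 is much likelier, and an immunoblot would check this. Ethanol at 0.005% is negligible.

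What would I see if there were no control? An always-active fusion would give high counts before addition and in both halves afterwards, while a dead fusion would resemble wild type throughout. Neither mimics a hormone-specific rise. Some leak is plausible, but the cyclin must bind Cdc2 and sustain enough kinase activity to block mitotic exit, so a small free fraction should have a modest effect. I also think an hour is sufficient: with a cycle of roughly three to four hours, about a fifth to a quarter of cells will reach mitosis.

I therefore expect the fusion strain to start near or somewhat above wild type, change little with ethanol, and accumulate clearly more anaphase cells with estradiol, perhaps roughly 15 to 30%. That would support rapid hormonal control of the cyclin's activity, although it would not be a synchronous arrest of the whole culture.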